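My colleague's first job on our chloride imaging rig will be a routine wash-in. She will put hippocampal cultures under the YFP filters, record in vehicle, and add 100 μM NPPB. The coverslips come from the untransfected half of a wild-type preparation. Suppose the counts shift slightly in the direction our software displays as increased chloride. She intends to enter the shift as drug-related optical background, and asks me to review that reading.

Her reading is right. A blocker-induced rise deserves a repeat in low external chloride when it comes from living neurons expressing a YFP-based sensor. In such hippocampal cultures NPPB raises the signal, probably through chloride, judging from a few cells without pH data.

These neurons contain no sensor. However the drug might alter their chloride entry or extrusion, there is no reporter to turn that into fluorescence, and the software is merely putting a chloride label on background light. She should run the wash-in as planned and log the shift as background.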